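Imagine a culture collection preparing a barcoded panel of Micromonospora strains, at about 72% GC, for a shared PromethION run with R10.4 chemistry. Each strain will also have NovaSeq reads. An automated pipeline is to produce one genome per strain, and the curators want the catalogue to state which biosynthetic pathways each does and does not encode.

Start with how a pathway reaches the catalogue. Its DNA must be read, assembled and annotated. A blank entry can reflect failure at any stage, as well as true absence.

In Unicycler or hybrid SPAdes, short reads form the graph and long reads mainly choose routes through it. Having a region in the long reads therefore does not ensure its survival. In Pseudonocardia near 73% GC with older nanopore data, such hybrids can lose whole clusters and over a tenth of their length, possibly through thin short-read coverage or mishandled repeats. The outcome is not uniform across labs, and this panel differs in genus and chemistry, so each strain needs a check.

It follows that the check must bypass the short-read graph. Aim for about 70× of long reads per barcode, filter out those under 500 bases or below mean quality 9, and assemble them alone with Canu.

That assembly inherits long-read errors. Pilon corrects them with short reads, though it adds little to R10.4 data at about 40× or more. It cannot act where short reads fail to map uniquely, so frameshifts there may be spurious. Because such errors can conceal protein matches, clusters must be matched as DNA. Because this route can also miss a cluster call or small plasmid, both assemblies must be annotated.

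Now align the two and subtract duplicated ends and contaminants. Any remaining region that long reads cover continuously but the hybrid lacks is an omission. If there are omissions, take the long-read assembly plus read-supported hybrid-only sequence. If there are none, take the hybrid.

Both assemblies could still fail, so the last test bypasses assembly altogether. Map raw long reads to a close relative with the pathway. Full coverage indicates presence, whereas covered flanks, ideally linked by reads, around an uncovered cluster support absence. Enter "absent" when all three sources agree, and enter unresolved pathways as "not detected in this assembly", naming the method.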